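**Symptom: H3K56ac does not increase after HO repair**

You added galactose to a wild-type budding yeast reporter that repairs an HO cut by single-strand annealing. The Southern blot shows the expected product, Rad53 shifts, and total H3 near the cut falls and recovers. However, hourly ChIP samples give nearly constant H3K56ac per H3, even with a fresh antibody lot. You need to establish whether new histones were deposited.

**Likely cause:** This trace is expected. Sirtuins seem to deacetylate arriving histones before the mark accumulates, even while Rad53 is active.

**Fix:** Repeat with 25 mM nicotinamide present before reassembly and throughout, alongside an untreated culture. Shorten the sampling interval around product formation, since the increase is temporary even with inhibitor. Follow (H3K56ac IP/input)/(H3 IP/input) from its precut baseline, both near the break and at an uncut locus. A rise restricted to the treated break supports deposition. Evidence on peak size and timing is sparse, so establish both in your strain.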